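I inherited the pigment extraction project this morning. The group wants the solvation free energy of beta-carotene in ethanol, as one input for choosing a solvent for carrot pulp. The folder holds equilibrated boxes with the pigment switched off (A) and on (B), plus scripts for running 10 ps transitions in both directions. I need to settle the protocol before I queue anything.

Ordinarily I would couple linearly with soft cores, but this pigment needs a big cavity quickly. Ethanol would sit inside it and get shoved out near the end, inflating the work.

I want coupling that responds to that delay. Enveloping distribution sampling, on top of the soft cores, provides it:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], with β = 1/kT.

First I need each box's mean μ and standard deviation σ of ΔU = U_B − U_A, using the switching energies and checking that singular overlaps don't swamp them. Then E = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), trying α = −10. Leftover ethanol raises ΔU above E, and negative s answers by turning up the pigment's forces.

I'll advance λ uniformly both ways, book the shifting offset as work, and add E(1) to Bennett's A-to-B result.

The molecular evidence concerns water and one force field, so ethanol is an extrapolation. I'll pilot several α values against linear coupling, compare (⟨W_forward⟩ + ⟨W_backward⟩)/2, and slow down if work overlap stays poor.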